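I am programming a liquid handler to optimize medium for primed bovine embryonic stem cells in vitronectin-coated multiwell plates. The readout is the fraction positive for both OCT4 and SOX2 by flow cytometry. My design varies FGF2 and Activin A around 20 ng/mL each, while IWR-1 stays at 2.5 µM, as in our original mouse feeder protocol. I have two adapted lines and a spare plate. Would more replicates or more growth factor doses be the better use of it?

Spend that plate on the ingredient you fixed. No amount of replication will reveal whether IWR-1 is needed if every well contains it.

Hold both growth factors at 20 ng/mL and program a two-by-two design for each line: IWR-1 at 0 or 2.5 µM, crossed with the WNT agonist CHIR99021 at 0 or 3 µM. Maintain it through four to five passages, then collect counts and cytometry. Also run feeder cultures without IWR-1, gating out the mouse cells.

Those feeder cultures should lose OCT4 and SOX2. On vitronectin, expect loss only with unopposed CHIR99021, while wells receiving neither drug stay positive for at least four passages. The agonist wells distinguish a lack of WNT from an inability to respond. The likely explanation, still unproven, is that feeders supply the signal IWR-1 blocks.

Not every lab sees this, so let your own plate decide. If drug-free wells decline, keep IWR-1 and check for feeder carryover or endogenous WNT. Permanent removal also needs karyotyping, differentiation assays and extended passaging.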